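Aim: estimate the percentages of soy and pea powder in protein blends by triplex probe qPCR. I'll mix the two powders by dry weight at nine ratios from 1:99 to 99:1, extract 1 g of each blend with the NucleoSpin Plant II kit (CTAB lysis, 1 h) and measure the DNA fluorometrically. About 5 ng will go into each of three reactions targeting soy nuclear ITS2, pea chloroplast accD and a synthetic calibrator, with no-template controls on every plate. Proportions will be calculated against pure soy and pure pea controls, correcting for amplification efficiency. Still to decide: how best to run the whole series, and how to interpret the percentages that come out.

The obvious reading is that 30% soy by qPCR means 30% soy powder by weight. The pure controls seem to secure this, since they correct for the different numbers of ITS2 and accD copies per nanogram of DNA.

But does a gram of each powder release the same amount of DNA? Protein powders contain only what survives dehulling, heating, precipitation and washing, so their yields can easily differ severalfold. Loading 5 ng of each pure control erases that difference from the calibration while leaving it in the blends. If soy yielded three times as much DNA as pea, a 50:50 blend would read about 75% soy and a 10:90 blend about 25%. Tight replicates, efficiency correction and the synthetic calibrator would not remove this bias.

To account for it, extract both pure powders and all nine blends in independent triplicates, recording DNA yield per gram. Plot the log of the measured soy:pea ratio against the log of the weighed ratio. A constant yield difference gives a slope near one with an offset, which supplies the correction factor. Test that factor on separately weighed blends, and establish it again for powders from other batches or processes.

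As planned, the percentages describe each species' share of the extracted DNA. They become weight percentages only after calibration against weighed blends of comparable powders.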